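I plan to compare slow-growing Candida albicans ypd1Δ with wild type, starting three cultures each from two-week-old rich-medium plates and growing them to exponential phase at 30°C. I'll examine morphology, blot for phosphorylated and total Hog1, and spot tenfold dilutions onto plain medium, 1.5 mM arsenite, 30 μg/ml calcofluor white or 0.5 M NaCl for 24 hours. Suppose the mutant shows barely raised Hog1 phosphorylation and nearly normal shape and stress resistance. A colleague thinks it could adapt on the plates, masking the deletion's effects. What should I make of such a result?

Ypd1 normally restrains the Hog1 pathway, so deleting it should give strong basal Hog1 phosphorylation and swollen, filamentous cells. That activation slows growth, so cells that damp it gain an advantage, and two weeks on plates gives them ample opportunity. A few hours of liquid growth need not reverse the change. Wild type faces no such pressure, and all three mutant cultures share the same history. Reduced Hog1 activity could normalise your blot, morphology and spots together.

Streak both strains from frozen stocks, confirm the deletion, and compare newly grown colonies with aged ones side by side. Your result would most likely reflect adaptation, as your colleague suggests, and would not show that losing Ypd1 has little effect.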